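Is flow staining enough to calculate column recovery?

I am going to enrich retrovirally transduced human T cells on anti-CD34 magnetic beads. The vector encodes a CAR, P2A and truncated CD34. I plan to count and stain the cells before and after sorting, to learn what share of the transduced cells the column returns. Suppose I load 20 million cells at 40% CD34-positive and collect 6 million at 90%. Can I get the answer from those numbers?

Best answer: Yes. Divide the CD34-positive cells collected by the CD34-positive cells loaded. Your example gives (6 million × 0.90) / (20 million × 0.40), or 67.5%.

CD34 can mislead when it stands in for receptor expression in a comparison of CAR designs, because transduced human T cells can stain well while containing little CAR. That kind of comparison calls for checking the protein. Your question concerns only the recovery of marker-bearing cells, which the stain measures directly, so the answer holds whatever their CAR content. Use the counts and percentages as you planned.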